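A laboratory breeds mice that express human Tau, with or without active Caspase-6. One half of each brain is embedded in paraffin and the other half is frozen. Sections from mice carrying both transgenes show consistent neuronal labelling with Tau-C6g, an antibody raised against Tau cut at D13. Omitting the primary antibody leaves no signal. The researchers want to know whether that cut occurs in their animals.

Test the frozen halves by denaturing western blot, using Caspase-6-digested recombinant human Tau as the standard.

**1. Why are the sections insufficient?**

Tau-C6g can label wild-type paraffin sections although mouse Tau has no epitope for it. An unidentified target could thus explain all the staining. Omitting the primary reveals nothing about what the primary binds.

**2. How is the blot set up and scored?**

Incubate about 200 ng of recombinant Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Load these digests beside undigested Tau and about 20 µg of each lysate, including wild-type brain. Dilute Tau-C6g so that it detects digested but not intact Tau. A positive sample has a Tau-sized band missing from both negative controls. Crediting Caspase-6 also requires more signal than in Tau-only mice.

**3. Would empty sample lanes exclude cleavage?**

They would not, because the antibody can recognize the standard yet overlook cleaved brain-derived Tau. Its sensitivity in vivo is unproven. Check it with heat-cleared, Caspase-6-digested lysate, confirming that Tau12 signal falls while total Tau remains.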